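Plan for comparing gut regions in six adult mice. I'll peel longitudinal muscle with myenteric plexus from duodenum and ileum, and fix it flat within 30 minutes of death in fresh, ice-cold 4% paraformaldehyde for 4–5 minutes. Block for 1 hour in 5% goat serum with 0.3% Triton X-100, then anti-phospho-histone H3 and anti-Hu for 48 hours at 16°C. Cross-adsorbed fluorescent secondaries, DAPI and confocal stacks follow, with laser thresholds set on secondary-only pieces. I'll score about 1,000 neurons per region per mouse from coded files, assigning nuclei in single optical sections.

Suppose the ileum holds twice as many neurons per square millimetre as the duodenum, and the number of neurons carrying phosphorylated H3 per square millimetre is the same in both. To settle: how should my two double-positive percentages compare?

Your percentage is the density of phospho-H3-positive neurons divided by the density of all Hu-positive neurons. If the duodenum has N neurons per square millimetre and P of them are positive, its fraction is P/N, while the ileum's is P/2N. Scoring 1,000 neurons in each region preserves that relationship, because you will cover about half as much ileal area and meet about half as many positive neurons.

One thing that could disturb this is assigning a dividing glial or other neighbouring cell's nucleus to a neuron, particularly in the more crowded region. To erase the difference, the extra false assignments in the ileum would have to be about as numerous as its true positives. Overlap could be troublesome in projections, but you are assigning nuclei in single optical sections with DAPI and Hu, so an error that large is unlikely.

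I also considered whether the delay after death and the short, cold fixation might lose phospho-epitope, which secondary-only pieces would not reveal. The fixation is light, but these peels are thin, fixative reaches the plexus quickly, and both regions get the same treatment. A shared proportional loss would lower both percentages and leave their ratio alone. Cancelling the difference would require detection to be only half as efficient in the duodenum, and nothing in your plan points to that.

You should therefore find an ileal double-positive percentage about half the duodenal one. For illustration, 10% in the duodenum would correspond to 5% in the ileum. Report the densities alongside the percentages, since the difference comes from the ileum having twice as many neurons in the denominator, with the same number of positive neurons per unit area.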